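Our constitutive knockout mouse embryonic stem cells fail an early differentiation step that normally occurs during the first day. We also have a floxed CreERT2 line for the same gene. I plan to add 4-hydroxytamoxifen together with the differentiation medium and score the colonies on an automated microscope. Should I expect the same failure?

Protein outlasts its gene, and Cre excises neither instantly nor in every cell. Your cultures could therefore differentiate normally on their existing supply. Run a time course after induction, measuring excision and immunostaining intensity. Calculate the protein remaining as (deleted − background) / (time-matched control − background). Expect the constitutive phenotype only if most cells lose the protein before that early step, and pretreat long enough to achieve this if the cells tolerate it. Normal colonies that still contained protein at the critical time would not show that the gene is dispensable.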